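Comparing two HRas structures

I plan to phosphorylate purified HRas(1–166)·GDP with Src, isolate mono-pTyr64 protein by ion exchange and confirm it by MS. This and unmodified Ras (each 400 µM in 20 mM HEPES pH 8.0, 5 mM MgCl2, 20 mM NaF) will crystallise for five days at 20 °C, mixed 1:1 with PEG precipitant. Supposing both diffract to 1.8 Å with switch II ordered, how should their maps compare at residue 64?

The comparison depends on the phosphate surviving until you freeze the crystals. Phosphotyrosine is chemically very stable at pH 8 and 20 °C, so spontaneous hydrolysis over five days should be negligible. To obscure a phosphate at 1.8 Å you would need to lose roughly half or more, which would take a contaminating phosphatase. That is unlikely after ion exchange of purified components, and fluoride adds protection against some phosphatases. The 1–166 domain is also robust with GDP and magnesium bound, and extensive degradation would be hard to reconcile with such good crystals.

The other consideration is local mobility. Tyr64 is exposed, and its phosphate could move even when the backbone is ordered. With switch II ordered as you suppose, this is more likely to raise the B-factors and blur the terminal oxygens than to erase an electron-rich phosphorus attached to a visible ring. If the density were unexpectedly weak, MS of washed, dissolved crystals would distinguish disorder from loss.

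You should therefore see the tyrosine ring in both maps, ending at the hydroxyl in unmodified Ras and continuing into a strong, roughly tetrahedral feature in the phosphorylated protein. The phosphorus should lie about 1.6 Å from the phenolic oxygen, with a C–O–P angle near 120° and three terminal oxygens about 1.5 Å from it. Refine both first with ordinary tyrosine: only the modified structure should leave a large positive difference peak at covalent distance, whereas a water beside the unmodified hydroxyl would be weaker and about 2.7 Å away. Then build phosphotyrosine (PTR), expecting near-full occupancy. The rotamer and neighbouring residues may also differ, although you should compare crystal contacts before attributing those shifts to phosphorylation.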